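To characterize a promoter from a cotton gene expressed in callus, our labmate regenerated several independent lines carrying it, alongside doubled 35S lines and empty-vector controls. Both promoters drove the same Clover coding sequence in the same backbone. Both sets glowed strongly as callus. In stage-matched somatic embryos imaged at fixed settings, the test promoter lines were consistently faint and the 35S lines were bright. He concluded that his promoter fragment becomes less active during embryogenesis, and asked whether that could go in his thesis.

His reading is sound. A loss of fluorescence during cotton regeneration can come from the reporter itself, since G3GFP, for example, pales in embryos even under a promoter that remains active. That possibility matters when the constructs carry different variants, or when the only variant used has never been checked after differentiation.

Here both constructs make the same Clover protein, and the bright 35S embryos show that it is readily visible in this tissue, at this stage and on this microscope. The promoter is what differs between the constructs. Agreement among independent lines also makes an unlucky insertion site a poor explanation. He has no need to try another fluorescent protein.

He can finish the analysis in the ordinary way. He should subtract the empty-vector background for each stage, average the images within each line, and plot callus and embryo values for both promoters, treating lines as the replicates. The thesis can state that the cloned fragment drives lower reporter expression in somatic embryos than in callus.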